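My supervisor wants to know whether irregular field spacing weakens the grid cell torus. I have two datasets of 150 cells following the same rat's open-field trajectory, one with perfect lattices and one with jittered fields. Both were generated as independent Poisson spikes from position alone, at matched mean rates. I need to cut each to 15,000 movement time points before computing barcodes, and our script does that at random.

Could random sampling favor one side? It does when recorded grid cells face a plain Poisson model, because the recorded torus shows mainly in high-activity moments, probably at shared oscillation peaks. Here, though, only the trajectory came from an animal. Both sets of spikes are Poisson with no shared rhythm, so random sampling suits them equally.

I'll keep the script, process both identically, and compare the two longest H1 bars and the longest H2 bar with the remaining bars. About 20 fresh simulations and draws will show whether the difference is consistent.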